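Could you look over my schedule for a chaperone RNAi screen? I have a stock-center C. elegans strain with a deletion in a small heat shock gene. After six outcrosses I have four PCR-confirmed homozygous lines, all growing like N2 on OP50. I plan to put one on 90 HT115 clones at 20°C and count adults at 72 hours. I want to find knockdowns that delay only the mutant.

Hold off on fixing 72 hours until you have seen these lines on the screening food. Mutagenized stocks can carry extra mutations that OP50 hardly reveals. RB2355 has one in the copper importer *chca-1*, and it makes development take about twice as long on HT115 without any knockdown. With something similar, you would find no adults on any clone.

1. Get a separately derived null, ideally a CRISPR deletion in your N2. It shows what losing your gene does without the stock's other mutations.
2. Bleach that null, N2, the received stock and all four lines. Divide the eggs between OP50 and pure empty-vector HT115. Don't pick larvae across, since as little as 1% OP50 in the lawn can disguise the defect.
3. Time egg to mid-L4 at 20°C, with three replicates of more than 50 animals per strain and food. Leave at least five days for this.
4. Choose a line that behaves like the new null on HT115. If all four lag behind it, suspect linkage. Retention is (1 − r)^n for recombination fraction r and n selected meioses, which after six is about 2% for an unlinked mutation but 74% for one 5 cM away.
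5. In that event, the simplest course is to use the new null. To keep the original, test 10 µM copper chloride, which suggests copper deficiency if it restores growth. Identify the gene by mapping and sequencing, confirm it by transgenic rescue, and genotype both loci to select recombinants. Adding copper to the screen would merely cover up the mutation.
6. Now choose your counting time. Judge every clone against the same genotype on empty vector, and verify hits in the second allele.

Your lines may well be fine. The evidence comes from one stock, and other cases need not involve copper.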